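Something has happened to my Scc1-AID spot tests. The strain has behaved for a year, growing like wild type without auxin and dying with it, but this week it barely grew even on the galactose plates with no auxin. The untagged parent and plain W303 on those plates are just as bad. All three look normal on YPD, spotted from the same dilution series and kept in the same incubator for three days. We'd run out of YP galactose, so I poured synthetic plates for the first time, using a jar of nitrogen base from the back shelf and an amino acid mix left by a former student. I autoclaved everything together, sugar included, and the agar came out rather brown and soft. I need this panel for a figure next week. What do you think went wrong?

The plates are at fault, most likely because you autoclaved everything together. Galactose heated with amino acids and salts browns and forms inhibitory breakdown products, while the acidic nitrogen base hydrolyses agar and leaves it soft. Since plain W303 suffers equally and everything grows on YPD, there's no reason to suspect your Scc1-AID strain.

For the figure, I'd borrow or buy the ingredients for YP galactose, which you know works. Autoclave 10 g yeast extract, 20 g peptone and 20 g agar in 900 ml water, cool to about 55°C, and add 100 ml of filter-sterilised 20% galactose. Split the batch, adding your usual auxin to one half and solvent to the other. Pour now and start overnights, and you can spot tomorrow with time left for a repeat.

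If you need synthetic plates, autoclave the agar in water alone and add the other components as filtered stocks. Check both inherited jars first, because a missing nutrient is the next likeliest cause. The amino acid mix may be a dropout, and W303 needs adenine, uracil, histidine, leucine and tryptophan. The nitrogen base may lack ammonium sulfate, in which case use 1.7 g/l plus 5 g/l ammonium sulfate, rather than the 6.7 g/l used for the version that includes it. Replace either if it's caked, discoloured or vaguely labelled.

To tell these apart, streak W303 on properly prepared synthetic glucose and galactose plates made from the old jars. Growth on both points to the autoclaving, while failure on both points to an ingredient. Failure on galactose alone suggests the sugar stock or slow adaptation, so try another bottle and pregrow in 2% raffinose.

Even good synthetic galactose plates can need a day or two longer than YP, and the effective auxin dose may differ, so keep the whole panel on one medium and one batch.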